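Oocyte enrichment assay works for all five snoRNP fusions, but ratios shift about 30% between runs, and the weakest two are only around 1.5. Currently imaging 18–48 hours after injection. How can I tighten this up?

Narrow the imaging window first. Between 18 and 48 hours, the fusions are still accumulating and assembling into snoRNPs, so time is the likeliest source of your drift. Run one batch at 18, 24, 36 and 48 hours with a strong and a weak fusion, pick a time where the ratio levels off, and hold it to within an hour or so. If it never levels off, 24 hours is a reasonable standard.

Then I'd tighten these, in order:

1. Control expression. Excess protein raises the nucleoplasmic signal and pushes ratios toward 1. Try half and a quarter of your current dose, calibrate each needle by drop size in oil, and use single-use aliquots of one RNA preparation.
2. Account for the frog. Use healthy oocytes of one stage, incubate at a steady 18°C, and run all five fusions in every batch. Normalize to one strong fusion as a reference, and report the raw ratios too.
3. Standardize preparation. If you isolate nuclei, do it under oil, because soluble protein leaks out in aqueous buffer and changes the ratio within minutes. Keep the delay before imaging constant.
4. Fix the measurement. Keep the settings and imaging depth constant, avoid saturation, and subtract background measured in uninjected oocytes. Draw masks from a coexpressed marker or transmitted light, since thresholding on the fusion inflates weak ratios.

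Your existing data may tell these apart. Plot the ratio against hours since injection and against nucleoplasmic intensity. A trend with time supports the window, a fall with brightness at matched times points to dose, and all five moving together suggests the batch or imaging session.

A ratio of 1.5 can be perfectly real. Include the fluorescent protein alone in each run, since its baseline may be below 1 if it is excluded from the body. Measure about ten oocytes per construct from at least three frogs, average within each oocyte, and compare with that control within each frog. If the weakest two are stable core subunits, oocytes may understate their enrichment, probably because existing complexes rarely swap in new protein. Should you need to rank the five, check those two alongside a strong fusion in embryos, where nucleoli form with the fusion present.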